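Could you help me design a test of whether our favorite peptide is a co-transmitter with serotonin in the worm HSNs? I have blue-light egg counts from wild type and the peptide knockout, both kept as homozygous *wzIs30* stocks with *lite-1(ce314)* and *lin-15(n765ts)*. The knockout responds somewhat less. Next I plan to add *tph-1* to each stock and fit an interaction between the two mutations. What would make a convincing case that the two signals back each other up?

The usual approach is to compare four homozygous stocks, but that can produce an apparent interaction through damage to the neurons. Homozygous *wzIs30* disrupts HSN development in some animals, and backgrounds need not be equally susceptible. If your double mutant is especially vulnerable, its poor response will look like redundancy, and a shared transgene will not cancel the error. Nobody has measured how much this damage changes counts, so avoid it by using heterozygotes, which still respond well.

1. Prepare wild type, *tph-1*, the peptide knockout and the double mutant, each in one version homozygous for *wzIs30* and one without it. Genotype all eight parents. Retain *lite-1(ce314)* to prevent light avoidance and *lin-15(n765ts)* to keep the backgrounds matched.
2. Within each genotype, cross transgenic males to nontransgenic hermaphrodites. Do this afresh for every experiment, because selfed offspring include homozygotes.
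3. Select fluorescent late L4 daughters. Self progeny have no YFP, so every selected animal has exactly one copy.
4. Hold them for 24 hours on all-trans retinal, with parallel groups that receive none.
5. Illuminate about 20 animals per group for 60 seconds each. Record eggs, time to first egg and the proportion that never lay.
6. Examine HSN cell bodies, processes and vulval synapses by YFP in all four genotypes, and in any rescue lines.

Do not substitute a cull of bloated homozygotes for the crosses. Your mutations may cause retention themselves, so culling would select differently in each group.

Fit the interaction only to the new counts. Expect *tph-1* alone to leave evoked laying largely intact, because the peptide NLP-3 can drive it without serotonin. If your double mutant falls well below what the single mutants predict, and its HSNs look normal, you have support for overlapping signals. If its HSNs are malformed even with one copy, the loss cannot be assigned solely to transmission. Calling the peptide a co-transmitter will also require evidence that it comes from HSN.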